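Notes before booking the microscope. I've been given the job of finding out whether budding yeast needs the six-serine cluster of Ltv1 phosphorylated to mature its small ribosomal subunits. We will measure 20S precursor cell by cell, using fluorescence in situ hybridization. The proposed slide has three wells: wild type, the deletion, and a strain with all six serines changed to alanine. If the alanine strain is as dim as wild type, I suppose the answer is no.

What stands out is that the only point mutant on the slide loses all six serines at once. That version of Ltv1 processes rRNA normally, whereas replacing just three serines impairs processing, growth and release from pre-40S particles. Perhaps the extra alanines loosen binding enough for the protein to leave unphosphorylated. The masking belongs to the strain, so imaging will miss the defect just as a blot does, and dim cells would not entitle me to call phosphorylation dispensable.

I need more wells. S336A/S339A/S342A comes first, because it has a strong defect. Different subsets behave differently, so I'll build two other combinations with it. I'll also make the glutamate version of that triple, an imperfect phosphomimetic that grows almost normally.

I'll grow everything at 23 °C, image at one exposure and compare the 20S signal per cell, expecting a rise in the alanine triple. Three-day plates and gradient immunoblots will cover growth and release. Today I'll order primers for all five mutants and redraw the slide with seven wells.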